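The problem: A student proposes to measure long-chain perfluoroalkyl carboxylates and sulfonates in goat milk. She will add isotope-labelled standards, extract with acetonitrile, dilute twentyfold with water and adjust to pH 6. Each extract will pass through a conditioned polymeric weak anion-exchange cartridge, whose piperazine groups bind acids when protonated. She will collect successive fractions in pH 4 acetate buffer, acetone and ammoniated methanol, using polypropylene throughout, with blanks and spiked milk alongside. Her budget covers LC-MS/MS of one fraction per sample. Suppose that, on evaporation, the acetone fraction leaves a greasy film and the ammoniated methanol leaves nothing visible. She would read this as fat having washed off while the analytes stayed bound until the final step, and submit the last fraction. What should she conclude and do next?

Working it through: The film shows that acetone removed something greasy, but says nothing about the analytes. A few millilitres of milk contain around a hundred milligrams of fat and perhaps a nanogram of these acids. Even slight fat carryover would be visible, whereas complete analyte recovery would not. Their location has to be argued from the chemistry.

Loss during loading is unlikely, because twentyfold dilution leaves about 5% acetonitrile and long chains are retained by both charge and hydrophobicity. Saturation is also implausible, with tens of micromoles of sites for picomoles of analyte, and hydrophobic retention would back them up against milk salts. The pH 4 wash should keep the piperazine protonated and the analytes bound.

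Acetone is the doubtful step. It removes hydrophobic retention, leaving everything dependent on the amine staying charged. Her sequence provides for that. The cartridge is a true weak anion exchanger, its piperazines have just been washed at pH 4, and the acetone contains no added base or competing salt. Perfluoroalkyl acids are so strong that they remain anions, and a less polar solvent favours their pairing with the protonated amines. Even if some sites lose their charge as the water clears, the roughly millionfold excess of sites leaves plenty for the analytes. Neutral fat has only hydrophobic retention to lose, so it should wash out while the acids stay behind, which is the separation these cartridges are made for.

The last step changes the conditions decisively. Excess ammonia neutralises the piperazines and provides ammonium as a mobile counterion, while methanol prevents the fluorinated chains from clinging to the polymer. Both the carboxylates and the sulfonates should emerge there. A greasy acetone residue and an apparently empty final tube are just what a successful cleanup would leave.

She can reasonably conclude that fat came off in the wash and the analytes stayed bound until the basic elution. She should go ahead and submit the ammoniated methanol fraction from each sample, together with her blanks and spiked milk, and review their recoveries as routine quality control when the results return.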